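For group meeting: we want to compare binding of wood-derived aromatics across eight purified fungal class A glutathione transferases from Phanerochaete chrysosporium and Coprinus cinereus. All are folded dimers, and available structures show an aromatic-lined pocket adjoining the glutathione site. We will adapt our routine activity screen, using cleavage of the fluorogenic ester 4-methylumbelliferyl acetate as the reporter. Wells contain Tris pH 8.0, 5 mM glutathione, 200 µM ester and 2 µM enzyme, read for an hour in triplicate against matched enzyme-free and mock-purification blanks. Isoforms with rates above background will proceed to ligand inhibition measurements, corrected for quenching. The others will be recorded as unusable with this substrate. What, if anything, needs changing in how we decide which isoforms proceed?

The decision rule assumes that a usable isoform will release 4-methylumbelliferone measurably faster than the blanks. That depends on what else can happen to the ester and its product.

Contaminating esterases are covered by the mock purification, and misfolding is unlikely for folded dimers. The aromatic pocket could bind the ester or quench the product, but 2 µM enzyme can hold only a few micromolar out of 200 µM, too little to hide sustained turnover. At pH 8.0, enough product is ionized to fluoresce well.

The ester can also react before reaching the enzyme. Water and Tris cleave it slowly, but glutathione is a much stronger nucleophile. With a thiol pKa near 8.8, 5 mM glutathione supplies about 0.7 mM thiolate, which can accept the acetyl group and release the same fluorophore. An assumed rate constant of 1 per molar per second, a plausible order for an activated aryl ester, gives a half-life of about 17 minutes. The initial background would then be roughly 8 µM per minute, and most of the substrate would be gone within the hour.

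Matched blanks measure this reaction, but subtracting them restores neither substrate nor sensitivity. An enzyme turning over once every five minutes would add only 0.4 µM per minute, about 5% of that background, although it would be easily measured in a quiet assay. As both wells approach the same plateau, its later rate could even fall below the blank's.

It remains to ask whether glutathione is necessary. Some isoforms may require it as the acetyl acceptor, so it cannot simply be dropped. Others may hydrolyze the ester without it, and glutathione bound beside the aromatic pocket could even hinder them. Since the aim is to report ligand binding, either reaction would serve. A negative result at 5 mM glutathione therefore does not establish that an isoform is unusable.

The screen should be run on all eight isoforms both with and without glutathione, comparing early linear rates against blanks matched to each condition. Any isoform clearly above background in either condition should proceed, with ligands compared across isoforms under the same condition, and only those failing both should be recorded as unusable.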